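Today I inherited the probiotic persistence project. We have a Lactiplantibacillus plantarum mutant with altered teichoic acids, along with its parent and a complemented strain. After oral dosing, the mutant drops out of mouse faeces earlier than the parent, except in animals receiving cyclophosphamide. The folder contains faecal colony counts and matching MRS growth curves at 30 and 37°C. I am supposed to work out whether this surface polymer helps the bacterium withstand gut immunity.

What do those curves actually exclude? They only cover growth up to 37°C, whereas a mouse moves from roughly 36.5°C by day to nearly 38°C at night. A weakened envelope might fail in that last degree. Cyclophosphamide can also cool mice by about 1°C, so the drug might simply be keeping this strain below its limit. The idea comes from slender evidence in fungi, and I will have to check whether it applies here.

First, I will grow all three strains at 30, 36, 37, 38 and 39°C. I want both broth curves and dilution spots, because a defect may be stronger in one format.

Second, I will put a calibrated probe into filled central and outer wells and aim for ±0.2°C. A reader running one degree cool could conceal everything.

Third, I will divide the mutant's growth rate by the parent's at each temperature, in at least three independent runs. The parent may slow too, so the ratio is what matters. Any drop gets mapped in half degrees and should disappear with complementation.

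Fourth, I need core temperatures from drug and vehicle mice in both light and dark phases, before and throughout dosing. Office-hours readings would miss the peak. A poorer ratio at vehicle temperatures would signal confounding, while steady relative growth and viability would make cooling unlikely.

Fifth, I will calculate each group's deficit as mean log10 parent count minus mean log10 mutant count. Either cause could shrink it, so an interaction test cannot choose between them.

Sixth, I will separate them by warming treated mice to control temperatures, or by using a verified targeted depletion that leaves temperature alone. Rescue lost on warming would favour heat sensitivity. Rescue that survives warming would still need care, because cyclophosphamide also alters the gut lining and microbiota.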